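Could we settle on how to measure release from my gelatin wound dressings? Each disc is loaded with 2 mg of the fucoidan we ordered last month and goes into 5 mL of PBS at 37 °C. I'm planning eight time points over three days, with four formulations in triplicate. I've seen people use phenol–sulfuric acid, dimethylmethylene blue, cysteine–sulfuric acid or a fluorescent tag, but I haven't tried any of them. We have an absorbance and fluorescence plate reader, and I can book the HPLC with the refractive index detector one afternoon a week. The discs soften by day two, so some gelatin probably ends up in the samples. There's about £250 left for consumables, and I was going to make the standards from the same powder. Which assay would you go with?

I'd use dimethylmethylene blue (DMMB). It detects sulfated polymer, runs in your plate reader and should fit your budget. Complete release gives 400 µg/mL, so you should have ample sensitivity for your 96 samples.

- Confirm fucose and sulfate in the new lot first, from lot-specific data or by testing. Powder sold as fucoidan can contain little or none, which standards from the same jar won't establish.
- Make standards from the same powder at 0 to 50 µg/mL in PBS, and dilute samples into the linear range, about tenfold for late points. Run chondroitin sulfate alongside. If only that responds, suspect the powder.
- Mix 20 µL of sample with 200 µL of reagent (16 mg/L DMMB, 40 mM glycine, 40 mM NaCl, pH 3). Read at 525 nm immediately, as the complex precipitates.
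- Sample at 0.5, 1, 2, 4, 8, 24, 48 and 72 hours, replacing 0.5 mL with warm PBS and correcting for what you remove.
- Include fucoidan-free discs of each formulation.

Gelatin can bind fucoidan and suppress the signal, so first spike known fucoidan into three-day medium from blank discs. If recovery is outside about 85 to 115%, digest samples and standards with papain at 60 °C for a few hours and retest. Digest the leftover discs too, to check that you account for 2 mg.

If interference persists, use cysteine-sulfuric acid, which measures fucose but requires hot concentrated acid. Phenol-sulfuric acid is less selective, tagging can alter release, and refractive index detection also sees gelatin.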